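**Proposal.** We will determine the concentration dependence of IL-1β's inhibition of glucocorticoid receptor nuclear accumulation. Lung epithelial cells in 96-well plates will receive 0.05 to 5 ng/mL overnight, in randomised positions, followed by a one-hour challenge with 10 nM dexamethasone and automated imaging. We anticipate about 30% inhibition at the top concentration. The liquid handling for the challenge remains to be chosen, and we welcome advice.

**Review.** The undecided step determines whether the variable being titrated is still there when the response takes place. Dose curves can flatten when all samples finish in one common solution, since they then show only whatever effect persists. An overnight induction is no guarantee of even an hour's persistence.

The convenient choice here, a single dexamethasone mix, would bring every well to zero IL-1β. Even the top concentration would probably read near control, and the authors might conclude that their cytokine was inactive or their range too low.

The anticipated 30% applies to 5 ng/mL given overnight and maintained during the challenge. Neither part is detectably inhibitory without the other. The reason is unknown, and the size at lower concentrations will have to be measured.

I recommend a mirror plate of challenge media, each well holding 10 nM dexamethasone plus fresh IL-1β at that well's overnight concentration. Exchange all wells identically, including the steroid-only controls. State the contents of both phases in the proposal, and check that the top concentration gives roughly 70% of control before fitting a curve.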